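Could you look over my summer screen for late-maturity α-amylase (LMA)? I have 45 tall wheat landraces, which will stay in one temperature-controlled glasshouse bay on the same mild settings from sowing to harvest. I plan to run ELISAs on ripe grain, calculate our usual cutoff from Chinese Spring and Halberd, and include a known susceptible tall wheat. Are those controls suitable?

Yes, they are. The time to question those standards is when they receive a cool shock in summer. That treatment can turn them positive and lift the cutoff, as is established at one glasshouse site. Results are mixed across labs, so people running such screens should compare shocked and unshocked controls each time.

Your plants stay on the same settings throughout and never receive a shock. Under those conditions, tall wheats with resistant 7B alleles stay low, while susceptible tall wheats express LMA unaided. That is just the contrast you need.

Randomize the controls among the landraces, tag flowering dates and keep water off the ripening heads. Harvest each line when ripe, set aside any sprouted grain, and mill and assay all samples in the same way. Confirm, as in any run, that the negatives read low and the susceptible wheat reads high. Then calculate your usual cutoff from Chinese Spring and Halberd, and flag the landraces that exceed it.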